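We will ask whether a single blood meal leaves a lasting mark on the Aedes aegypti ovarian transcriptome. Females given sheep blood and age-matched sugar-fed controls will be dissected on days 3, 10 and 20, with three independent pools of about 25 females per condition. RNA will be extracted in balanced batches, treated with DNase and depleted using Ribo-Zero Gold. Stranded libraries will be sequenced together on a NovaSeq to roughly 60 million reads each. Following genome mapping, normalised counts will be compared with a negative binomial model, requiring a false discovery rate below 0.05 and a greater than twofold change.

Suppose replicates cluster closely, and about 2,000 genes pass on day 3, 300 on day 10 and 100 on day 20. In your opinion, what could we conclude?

Could library preparation or analysis manufacture these differences? That would require a bias that tracks feeding status. Extraction is balanced, libraries are sequenced together, and each gene is compared with itself, so depletion and mapping biases should largely cancel. Normalisation handles depth, and residual distortion is unlikely to produce reproducible twofold changes across independent pools. Age-matched controls account for ageing.

We could conclude that one blood meal causes a large ovarian expression change on day 3 that mostly subsides, with about 100 genes differing on day 20. These are whole-ovary differences, which can reflect tissue composition, including any retained eggs, as well as regulation. The meal leaves a modest mark lasting at least 20 days.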